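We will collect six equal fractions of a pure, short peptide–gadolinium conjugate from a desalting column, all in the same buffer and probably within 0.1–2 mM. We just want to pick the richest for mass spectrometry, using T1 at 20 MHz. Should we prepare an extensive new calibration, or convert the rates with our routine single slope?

A single slope treats relaxivity as constant, and a mistaken constraint passes its error to whatever you estimate. Geneticists meet this when a model permitting one population expansion confidently dates DNA patterns that may record two. Your conjugate could well break the constraint, since even short hydrophilic ones can double their r1 between about 0.02 and 2 mM, probably by associating. Quoting a relaxivity would require checking it at each concentration across that span.

To spoil your choice, however, the effect would have to reorder the fractions. A relaxivity that rises with concentration still makes a richer sample relax faster, and dividing by one slope preserves that order.

Use the routine slope. Measure all six at the same temperature, convert the rates as usual, and send the highest-ranking fraction.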